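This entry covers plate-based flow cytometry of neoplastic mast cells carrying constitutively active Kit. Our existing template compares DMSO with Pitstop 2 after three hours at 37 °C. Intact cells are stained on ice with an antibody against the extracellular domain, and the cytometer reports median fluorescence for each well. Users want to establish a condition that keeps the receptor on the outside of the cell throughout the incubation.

1. Add 50 µM Pitstop 2 and 1 µg/mL fresh, light-protected filipin simultaneously. With only clathrin blocked, Kit appears to enter through rafts and is depleted within about three hours.
2. Include vehicle and both single-drug wells. Findings vary between labs, and rescue has only qualitative support from one mouse line, so verify it in yours.
3. Leave the drugs on for three hours at 37 °C, because both routes must stay closed.
4. Stain on ice and include a viability dye, because filipin can make membranes leaky. Include drug-treated, unstained wells, because filipin also fluoresces.
5. Lyse duplicate wells and blot for mature Kit (about 160 kDa) and PI3K p85. Surface fluorescence cannot distinguish internalised receptor from destroyed receptor.
6. Divide mature Kit by p85 and compare with vehicle. Expect a drop with Pitstop 2 alone. Accept the combination only if surface staining accompanies a preserved ratio.
7. If rescue fails, titrate filipin while watching viability, and review the serum content, since serum may sequester the drugs.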